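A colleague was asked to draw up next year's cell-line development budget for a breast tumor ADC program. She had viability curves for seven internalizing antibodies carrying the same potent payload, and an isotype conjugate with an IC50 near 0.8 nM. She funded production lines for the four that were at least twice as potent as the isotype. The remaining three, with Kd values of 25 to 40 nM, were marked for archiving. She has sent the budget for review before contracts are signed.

A twofold selectivity cutoff seems forgiving, but it could archive the antibody most worth manufacturing. At the isotype IC50, C/(C + Kd) gives those three only 2–3% occupancy, so nonspecific killing hides their potential. In tumors they may spread farther and persist longer.

Hold the contracts and retain every good-quality conjugate that binds specifically and internalizes. Fund matched, isotype-controlled xenografts with doses descending threefold, blood sampling for at least three weeks, and six to seven weeks to reveal regrowth. Commission production for whichever gives durable, tolerable control at low doses.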